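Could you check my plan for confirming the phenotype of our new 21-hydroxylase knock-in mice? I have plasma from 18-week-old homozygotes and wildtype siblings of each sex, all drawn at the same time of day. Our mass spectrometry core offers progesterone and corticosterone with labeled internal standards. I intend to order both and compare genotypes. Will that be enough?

These plasma levels arise as the adrenal releases progesterone that it cannot efficiently convert toward corticosterone. Marker choice becomes difficult when mice are tested through urine, because extensive hydroxylation before excretion yields a trihydroxylated tetrahydroprogesterone that human-based panels overlook. Your samples are plasma, so you can measure the accumulating hormone directly.

Order the two assays as planned and compare genotypes within each sex. Make progesterone the main readout, since its rise is usually much larger than the fall in corticosterone. You do not need a search for unfamiliar metabolites.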